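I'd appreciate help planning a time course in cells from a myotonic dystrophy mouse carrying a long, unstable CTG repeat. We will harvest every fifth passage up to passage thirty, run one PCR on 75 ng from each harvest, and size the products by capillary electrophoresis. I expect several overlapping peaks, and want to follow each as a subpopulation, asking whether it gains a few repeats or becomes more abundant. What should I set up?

Start by finding out how much a peak moves when the DNA hasn't changed. With expanded CAG repeats from R6/1 striatum, replicate PCRs at your input give somewhat different local peak heights and positions, possibly through amplification of only a small sample of the templates. Your CTG cultures need not behave the same way, but if they do, one reaction per harvest could make a stable subpopulation seem to lengthen or take over.

Choose one extract with a broad profile, run six to eight independent PCRs at 75 ng, and size and fit them alike. If the peaks recur and their scatter is much smaller than the changes you want to follow, keep your design and duplicate an occasional harvest.

If not, at least three to five separately run and fitted PCRs per harvest are worth a try, though treat that number as tentative. Use (s/d)² if it is higher, taking s as your measured standard deviation and d as the standard error you require. Report each matched peak's mean position and height, their standard deviations and how often it appeared, and flag intermittent ones. If that is too costly, report only mean expansion pooled across cultures.

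Grow an extra flask now, and run the check before the time course begins.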